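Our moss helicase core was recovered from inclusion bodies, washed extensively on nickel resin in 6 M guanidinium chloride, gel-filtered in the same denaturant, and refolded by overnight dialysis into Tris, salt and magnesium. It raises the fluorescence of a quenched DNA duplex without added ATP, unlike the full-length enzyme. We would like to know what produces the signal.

Fluorescence rises whenever dye and quencher part, so the signal sums fueled unwinding, cleavage and passive melting. The first term can survive omission of ATP when a core stays folded during purification and keeps its nucleotide. This core was unfolded and separated from small molecules, which eliminates that term.

Proceed with the ordinary tests for the other two. Run the products on a denaturing gel, where shortened strands indicate nuclease. If the strands are intact, titrate protein and preincubate it with unrelated single-stranded DNA. Opening that requires stoichiometric protein and is blocked by competitor favors passive melting.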